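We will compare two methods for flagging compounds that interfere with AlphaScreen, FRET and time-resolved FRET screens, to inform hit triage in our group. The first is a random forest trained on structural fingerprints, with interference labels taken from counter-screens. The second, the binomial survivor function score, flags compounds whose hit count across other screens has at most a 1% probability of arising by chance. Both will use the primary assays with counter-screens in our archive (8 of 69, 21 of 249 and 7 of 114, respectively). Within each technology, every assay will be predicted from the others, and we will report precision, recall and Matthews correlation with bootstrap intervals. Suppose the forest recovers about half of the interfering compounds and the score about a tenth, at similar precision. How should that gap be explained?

Giving both methods the same assays looks even-handed, but the restriction costs them different amounts. The forest needs counter-screen labels, so it keeps all its usable training data and can pool evidence across related structures. The score needs only primary hit calls, and relies entirely on each compound's own history. After one assay is held out, it sees at most 7, 20 or 6 screens, when 68, 248 or 113 are available.

That loss is large enough to matter. With an illustrative background hit rate of 1%, a compound needs two hits in seven screens to pass the threshold. An interferer that hits in a fifth of screens would be flagged roughly 40% of the time if tested in all seven, and roughly 10% if tested in only three. Across 68 screens it would need about four hits and would almost always be flagged. A short history with a strict threshold therefore produces low recall with respectable precision, which is the pattern supposed. Bootstrap intervals will not reveal this bias.

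A second asymmetry is that holding out an assay does not hold out its compounds. If libraries overlap, the forest may have already seen the same molecules labelled as interfering. That is useful for triaging a familiar collection, but it could account for much of the recall without showing any ability to generalise to new chemistry.

The gap should therefore be read as probably due in substantial part to the score's truncated history, and it does not establish that structure predicts interference better than hit frequency. Recompute the score from all other primary assays of each technology, keeping the counter-screened assays for evaluation. Report recall by the number of times each compound was screened, and assess the forest separately on seen and unseen compounds. The gap will probably narrow, although the forest should keep an advantage for rarely screened compounds. Only that rerun can show which is better for triage.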